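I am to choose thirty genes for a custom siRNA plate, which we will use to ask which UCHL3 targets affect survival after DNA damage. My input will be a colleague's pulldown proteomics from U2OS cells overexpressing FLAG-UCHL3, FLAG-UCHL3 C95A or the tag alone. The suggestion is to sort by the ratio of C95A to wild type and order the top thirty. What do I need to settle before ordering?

The ratio has wild type in its denominator, so anything that binds only the active enzyme sinks to the bottom. That matters in exactly this system. Wild-type UCHL3 pulls down Ku80, an in vitro substrate, while C95A loses both Ku80 and its partner DNA-PKcs. I could order a DNA damage plate that omits obvious repair candidates, and no survival assay would bring them back.

I need two lists, one for wild type over tag and one for C95A over tag. I'll start each at twofold enrichment with a 5% false discovery rate, then merge them.

I can't say why the mutant loses Ku80. It holds on to free ubiquitin, which might get in the way, but a changed binding surface or fold is also possible. My selection is the same either way.

A knockdown phenotype won't make a binder a substrate, so I'll budget for separate deubiquitylation assays. I will choose the thirty from the merged list by enrichment over tag and biological relevance, with no penalty for absence from C95A.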